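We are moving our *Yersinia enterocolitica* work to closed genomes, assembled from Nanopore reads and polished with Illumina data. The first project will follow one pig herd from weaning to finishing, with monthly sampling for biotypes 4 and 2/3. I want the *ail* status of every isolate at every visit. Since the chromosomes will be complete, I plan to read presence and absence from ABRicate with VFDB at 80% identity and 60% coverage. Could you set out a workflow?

Take your *ail* calls from annotation. With one VFDB version, the screen you describe misses this gene across entire collections of carriers from both your biotypes, as well as biotype 5. It continues to report other virulence genes, so the herd could convincingly appear free of *ail* at every visit.

Closing the chromosomes removes assembly gaps, but this screen misses a gene that is already in the assembly. An overly divergent reference might be responsible, or a fault in indexing, naming or output handling. The plan below works either way.

1. Check each polished assembly for completeness and contamination, and assign its lineage.

2. Annotate all assemblies with Bakta 1.10.1. Use a script to extract the features identified as *ail*, saving the isolate name, coordinates and sequence. This is the essential step, because it recovers carriers that the screen leaves out.

3. Keep running ABRicate for the broader profile. Its strong, full-length hits remain reportable, since the failure only loses true matches.

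4. If you want to drop annotation at later visits, first gather carriers of each lineage confirmed independently, for example by PCR, plus a non-carrier. Put them through the same pipeline without altering anything. Use *Y. enterocolitica*, because hands-on experience is that *Y. pseudotuberculosis* gives an *ail* hit despite the problem.

5. If every carrier yields *ail* and the non-carrier does not, the screen alone will serve for those lineages. If a carrier yields expected genes such as *ystA* but lacks the *ail* hit, continue annotating. That result exposes the miss without explaining it. Any other pattern calls for troubleshooting.

6. Give the method for each call, along with software and database versions, thresholds and control outcomes. Word any unvalidated negative as "not detected by the screen; carriage undetermined."

Build annotation into the workflow from the first visit, and keep it until your controls pass.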